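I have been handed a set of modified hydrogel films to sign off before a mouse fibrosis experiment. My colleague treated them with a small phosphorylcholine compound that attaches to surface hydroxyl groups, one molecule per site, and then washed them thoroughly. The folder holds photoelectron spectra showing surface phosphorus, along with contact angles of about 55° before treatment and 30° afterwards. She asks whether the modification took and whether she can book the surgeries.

My first thought is whether better wetting could be bad news here. It can be when zwitterionic chains are polymerized outward from a gel with nothing to limit their length. The layer can then reach micrometres, roughen the surface, and attract a heavier capsule than untreated material would. For a coating like that, I would want sacrificial initiator in the bath to hold the chains near ten units.

These films, however, carry one small molecule at each attachment site. Nothing was polymerized, so there are no chains that could have overgrown. A layer of molecular thickness cannot build micrometre relief, and free initiator would have no job to do.

That leaves the straightforward interpretation. Phosphorus that survives thorough washing supports attachment, and the lower angle is what I would expect from adding strongly hydrated groups. I will sign off the films and tell her to book the surgeries. She will include untreated films as usual and score capsule frequency, thickness, and collagen per area to learn how the tissue responds.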